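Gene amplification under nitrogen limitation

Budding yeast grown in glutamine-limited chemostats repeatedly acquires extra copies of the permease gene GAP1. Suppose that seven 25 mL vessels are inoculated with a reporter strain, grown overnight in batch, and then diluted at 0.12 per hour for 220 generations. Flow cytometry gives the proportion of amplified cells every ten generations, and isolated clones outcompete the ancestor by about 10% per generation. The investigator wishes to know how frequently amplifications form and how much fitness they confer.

The choice of population model largely determines the inferred rate. When s is near 0.1, a Wright–Fisher model of matched effective size estimates s well but overshoots the rate roughly three- to fivefold, with credible regions that exclude the true value. Neither a close fit nor agreement with competitions reveals the error, because the rate can shift to accommodate mistimed dynamics. The following procedure represents the culture explicitly.

1. Describe ancestral, amplified and other beneficial genotypes by these equations:

   gᵢ = rᵢS/(S + k)

   dxᵢ/dt = xᵢ(gᵢ − D)

   dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y

   The symbols denote growth rate (g), its maximum (r), cell density (x), glutamine in vessel and feed (S and S₀), half-saturation constant (k), dilution rate (D) and yield (Y). Generation time is ln(2)/D, here about 5.8 hours, and s = ln(2) × (r_variant/r_ancestor − 1).

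2. Sample divisions, washouts and mutations from Poisson distributions over brief intervals. Include the overnight batch phase, and align generation zero with the experimental record.

3. Train a neural posterior estimator, preferably a spline flow, using 10,000–100,000 simulations spanning broad log-uniform priors. Independent training sets should yield similar posteriors.

4. Analyze vessels individually, retaining only the initial sweep where late fluctuations compromise the early fit. Test alternative rates and effects for competing mutations.

5. Calibrate by applying both models to chemostat simulations whose parameters are known and near the estimates. Tabulate interval coverage and the estimated-to-true rate ratio. Validating Wright–Fisher against its own output conceals the bias.

6. Report the chemostat result, or the Wright–Fisher rate divided by that ratio. As a last resort near s = 0.1, divide the point estimate by four and the lower and upper limits by five and three, respectively, stating that the adjustment is approximate.

These default factors have limited support, and step 5 should be repeated for other selection strengths or culture regimes. Weak selection, around s = 0.001, appears to require no adjustment. The chemostat-derived rate is itself an inference from a model and has not been verified by direct measurement.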